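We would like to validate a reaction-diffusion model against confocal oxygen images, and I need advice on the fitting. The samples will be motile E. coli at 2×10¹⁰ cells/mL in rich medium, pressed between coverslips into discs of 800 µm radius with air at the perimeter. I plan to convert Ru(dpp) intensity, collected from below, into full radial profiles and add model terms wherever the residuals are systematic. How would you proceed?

Decide which pixels are fit to test the model before looking at residuals. With k ≈ 3×10⁵ molecules per cell per second, oxygen penetrates about L = √(D·c_sat/(k·n)) ≈ 220 µm, where D is its diffusivity, c_sat its saturation concentration and n your cell density. Your discs will therefore develop anoxic centres crowded with nonswimming cells. Such centres dim the dye signal, presumably through scattering by settled cells, so oxygen appears to climb again inward. Fitting that rise could make you reject a sound model or invent a source term.

Collect transmitted-light images with every scan, segment the centre at each time point, and exclude it from the residuals. Convert the motile annulus, where oxygen should decline to roughly zero at the inner boundary.

Confocal sectioning may alter the dimming. Admit central pixels only if your conversion gives zero for both cell-free dye and dye with a comparably dense settled layer, each sealed and deoxygenated in your chamber.

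For this validation, fit the annulus alone and shade the centre as inferred anoxic, without counting it as data.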